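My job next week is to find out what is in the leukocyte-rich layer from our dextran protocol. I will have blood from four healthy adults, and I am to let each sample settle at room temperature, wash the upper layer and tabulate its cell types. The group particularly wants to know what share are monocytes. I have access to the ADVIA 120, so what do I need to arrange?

I could just export the differential, but it would inflate the very figure they want. Even gently sedimented human neutrophils lose peroxidase signal, and this analyser puts some among the monocytes. I cannot subtract a standard amount, since the proportion is uncertain. The total will still be sound. Cytospins bypass peroxidase, though I am relying on their practical record, not on a numerical head-to-head test. I will take totals from the ADVIA, make a Pappenheim-stained cytospin of each suspension and score about a thousand cells, since monocytes are a minority.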